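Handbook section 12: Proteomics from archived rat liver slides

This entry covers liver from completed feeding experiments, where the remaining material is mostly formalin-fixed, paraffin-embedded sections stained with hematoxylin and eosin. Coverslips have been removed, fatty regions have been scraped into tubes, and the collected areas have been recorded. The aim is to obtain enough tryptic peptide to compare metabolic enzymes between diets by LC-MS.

The eosin in these sections dictates the order of work. Reducing and alkylating directly in an H&E lysate, as is customary for other samples, may leave only a fifth of the expected peptide. Eosin is the probable culprit, although the mechanism is unproven. Step 3 matters most.

1. Extract and de-crosslink using 2% SDS in 300 mM Tris, pH 8. Withhold DTT and iodoacetamide, since the dye is still present.
2. Clear the lysate and add SP3 beads at ten times the protein mass (200 µg for microdissected material). Shake for 10 minutes with 2.5 volumes of acetonitrile. This captures more protein than acidic binding in 50% acetonitrile.
3. **Wash before any reduction or alkylation.** Collect the beads magnetically, discard the liquid, and apply two 70% ethanol washes and one acetonitrile wash. Doing this now brings yield close to that of unstained tissue. Washing after alkylation is not a dependable rescue.
4. Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Break disulfides with 10 mM DTT at 50 °C for 45 minutes.
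5. Once cool, cap cysteines with 20 mM iodoacetamide at 22 °C for 45 minutes. Keep the tubes dark because the reagent is light-sensitive.
6. Incubate overnight at 37 °C with one part trypsin per 50 parts protein. Give an equal dose for four more hours to finish digestion.
7. Remove lingering SDS by adding formic acid to 1%, followed by acetonitrile to 95%. Acidifying first improves recovery. Allow 10 minutes for binding, rinse with acetonitrile and elute in 2% DMSO.
8. Quantify peptides fluorometrically, because identification counts from equal injections mask poor yield.

Support for this order comes only from human brain. Before committing irreplaceable slides, prepare matched stained and unstained liver from several rats both ways. With washing first, stained yield divided by unstained yield should approach one for equal tissue amounts. Also compare missed cleavages and check that profiles group by animal rather than stain.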